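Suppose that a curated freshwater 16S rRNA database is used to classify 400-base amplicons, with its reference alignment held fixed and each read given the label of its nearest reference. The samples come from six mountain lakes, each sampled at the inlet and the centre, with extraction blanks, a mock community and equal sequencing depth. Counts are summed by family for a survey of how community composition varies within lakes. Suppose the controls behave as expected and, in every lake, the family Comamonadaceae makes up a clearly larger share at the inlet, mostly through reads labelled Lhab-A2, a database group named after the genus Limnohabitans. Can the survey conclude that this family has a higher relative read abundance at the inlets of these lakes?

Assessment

A 400-base read often cannot separate close relatives, and a group named after Limnohabitans need not coincide with that genus. Some reads labelled Lhab-A2 could therefore belong to neighbouring groups, or to genera such as Rhodoferax. Those are also Comamonadaceae in this classification, though, so when we sum by family, swapping labels among them leaves the total unchanged.

It would matter more if the reads came from outside the family. Inlets receive soil and stream bacteria that a freshwater database may lack, and a nearest-reference rule labels them regardless. To create this pattern, however, abundant outsiders in all six lakes would have to sit closer to Lhab-A2 than to any other reference. Curated freshwater collections include neighbouring lineages, such as Polynucleobacter and the methylotrophs, which should catch their own relatives, and 400 bases generally resolve families well. An excess concentrated on one group within Comamonadaceae is much more naturally explained by members of that family.

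Contamination or processing bias could also inflate a share, especially in dilute mountain water, where reagent DNA counts for more. Yet the blanks and mock community behaved, depth was equal, and both positions went through the same fixed alignment. Primer preference and gene copy number can distort the relation between reads and cells, and a share can rise because other taxa fall, but our claim concerns only the proportion of reads, so none of this undermines it.

As for chance, each lake supplies its own paired comparison. If either direction were equally likely, six agreeing pairs would occur about once in thirty-two surveys. That is modest evidence when many families are examined, but the differences are clear in every lake, and we are describing these lakes rather than mountain lakes generally.

Yes, we can conclude with good confidence that Comamonadaceae has a higher relative read abundance at the inlets of these six lakes.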